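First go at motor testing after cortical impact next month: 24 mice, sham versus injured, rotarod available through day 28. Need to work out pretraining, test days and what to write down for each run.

I'd pretrain for three consecutive days just before surgery, then test on days 1, 3, 7, 14, 21 and 28. Start with 60 seconds at 4 rpm to settle them, then use 4 to 40 rpm over 300 seconds throughout, with three trials daily, 15 minutes apart. Take the last training day's mean as baseline and randomize to twelve per group, balancing baseline and sex.

Allow 30 minutes of room acclimation, test at the same hour and keep the tester blinded. End each trial at a fall or 300 seconds. If a mouse clings for a full passive rotation, note the time but let it continue, since stopping could hide a difference in holding on. Match anesthesia and analgesia between groups, since both can affect day 1.

For each run, record mouse ID, date, time, day after injury, trial, lane, latencies to first rotation (if any) and fall, rotation count, final rpm, how it ended and operator. Add daily weight, drug timing and anything odd, such as jumping. Analyze daily means with a mixed model, adjusting for baseline and treating the mouse as the unit. Less time walking before rotating or falling fits poor coordination, while a gap only after the first rotation suggests grip or motivation.

Rotarod deficits often fade within one to two weeks, so if your injury is mild or day 28 matters most, add beam walking or grid foot faults, with their own baselines. Put the schedule on a calendar before booking surgery: operating on Monday and Tuesday, with both groups each day, keeps every postoperative test off the weekend.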